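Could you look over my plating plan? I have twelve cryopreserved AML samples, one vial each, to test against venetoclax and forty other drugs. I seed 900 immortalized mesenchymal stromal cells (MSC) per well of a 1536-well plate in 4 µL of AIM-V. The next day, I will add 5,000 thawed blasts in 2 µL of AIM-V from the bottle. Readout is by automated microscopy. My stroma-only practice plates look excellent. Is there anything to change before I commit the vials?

Yes, suspend the blasts in MSC-conditioned AIM-V. Leukemia cells added in fresh medium can pull the monolayer into holes and mixed clumps that software cannot segment, making potency estimates unreliable. Your practice plates cannot reveal this, because stroma alone stays attached.

Seed separate MSC dishes in growth medium about six days before thawing. Three days before thawing, at about 70% confluence, rinse them with PBS and switch to AIM-V. Seed washed MSC into your assay plates as planned.

On thawing day, collect the dish medium and centrifuge out loose cells. Use the supernatant immediately, undiluted, to suspend the blasts at 2.5 million per mL. Gently add 2 µL to the existing 4 µL, giving one third conditioned medium. Dose after 24 hours and image 72 hours later.

Do this for all twelve samples, and look for holes before dosing and at readout. Drug responses appear unchanged, but the evidence is limited and some layers still fail. Check both media side by side on replaceable samples first, since strong detachment means repeating a screen.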